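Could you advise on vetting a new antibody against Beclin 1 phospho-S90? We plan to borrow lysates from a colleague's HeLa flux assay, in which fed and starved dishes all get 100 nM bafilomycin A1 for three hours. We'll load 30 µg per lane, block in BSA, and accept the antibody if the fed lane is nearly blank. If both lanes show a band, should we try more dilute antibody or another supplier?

Your intended blank comes from living cells exposed to a measuring reagent. Such reagents can move the very process under study, and giving them to every sample leaves nothing to show where it started. In a misshapen fission yeast mutant, for instance, a fluorescent actin marker partly corrects the shape, probably by changing actin dynamics, so even the controls begin partly rescued.

Your measuring reagent is bafilomycin, and here the known shift is upward. The fed lane will contain real phospho-S90, so you could reject an antibody for reporting it correctly.

Besides blocking lysosomes, bafilomycin at 100 nM for three hours induces S90 phosphorylation in fed cells. The antioxidant N-acetylcysteine prevents this, so reactive oxygen species are probably responsible, although that evidence is thin. Before changing dilution or supplier, ask for fed and starved dishes without the drug. Divide phospho-S90 by total Beclin 1, and judge the starvation response from that pair alone. If the band remains doubtful, test the nonphosphorylatable S90A mutant, which a specific antibody should fail to detect.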